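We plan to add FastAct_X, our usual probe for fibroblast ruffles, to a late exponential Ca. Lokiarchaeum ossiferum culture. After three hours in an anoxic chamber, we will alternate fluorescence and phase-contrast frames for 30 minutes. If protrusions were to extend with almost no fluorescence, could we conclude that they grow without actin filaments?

You would be arguing from a negative, using a detector proven on a distant homologue. A homologue that differs at the recognised site can look exactly like an empty sample. Database screens can likewise miss the *ail* gene in Yersinia enterocolitica, probably because their reference copy is too dissimilar. Your probe is tuned to animal actin much as that search is tuned to its reference, so you could announce actin-free growth in protrusions that contain actin.

Whatever their virtues in fibroblasts, FastAct_X and SiR-actin hardly label Lokiarchaeum, probably through weak binding. The original SPY650-FastAct does label its moving protrusions, so use that at 1:1,000 for at least three hours. Growth may drop to about half speed with the stain, so time the extensions in an unstained sample of the same culture.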